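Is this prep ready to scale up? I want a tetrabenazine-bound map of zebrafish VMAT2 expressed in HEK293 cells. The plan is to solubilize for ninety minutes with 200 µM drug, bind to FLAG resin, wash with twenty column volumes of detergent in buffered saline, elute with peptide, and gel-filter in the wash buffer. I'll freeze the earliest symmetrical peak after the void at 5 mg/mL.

Best answer: You are supplying the ligand at the start and counting on it at the end, with nothing between to confirm that it's there. Even very tight binding in native membranes is an uncertain guide to what happens in a detergent extract.

Your protein sees no fresh drug from the first wash onward, so the map could be of unliganded transporter. With yeast-expressed VMAT2, even the reputedly near-irreversible reserpine can be absent after such a schedule, yet bind after purification without the gradient that usually stimulates it. The reason is unknown and reports are mixed, so for your construct and drug this is a risk to check.

Picking the early peak won't protect you. A drug-induced increase in size can come from a host complex joining the transporter, and demonstrates neither ligand binding nor self-association.

Before scaling up, add an incubation of the purified protein with 100 µM tetrabenazine, in molar excess, for two hours on ice. Inspect any large peak for colour and extra gel bands, and search its mass spectrometry data against human proteins. Make grids with and without the added incubation and compare the pockets. Drop that step from later preps only if the early dose alone gives convincing ligand density.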